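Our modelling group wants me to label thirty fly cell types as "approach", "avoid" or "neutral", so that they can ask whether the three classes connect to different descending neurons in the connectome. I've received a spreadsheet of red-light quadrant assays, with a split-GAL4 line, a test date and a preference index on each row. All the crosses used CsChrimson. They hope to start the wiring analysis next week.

Everything downstream depends on where I put neutral. Sorting by sign puts it at zero, yet effector-carrying empty split-GAL4 flies can head for red light. If ours do, I'd file inert cells under "approach" and moderately aversive ones under "neutral", and the modellers would compare the wiring of the wrong classes.

My first job is to find out whether that control was run on the same dates, with the same effector stock, retinal and light settings. I must read the full genotype, because "empty" could mean conventional GAL4, which may lack the attraction. There is too little evidence to assume a standard offset.

With the right control, I'll check its stability over dates, subtract its mean from each line's mean, and calculate intervals that include both genotypes' variation between groups, adjusted for thirty comparisons. Reliably negative differences get "avoid", even for a raw score of zero, and reliably positive ones get "approach". "Neutral" needs an interval within a margin agreed in advance. The rest need a fourth label, "unresolved".

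If that control is missing, the labels must wait for interleaved reruns.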